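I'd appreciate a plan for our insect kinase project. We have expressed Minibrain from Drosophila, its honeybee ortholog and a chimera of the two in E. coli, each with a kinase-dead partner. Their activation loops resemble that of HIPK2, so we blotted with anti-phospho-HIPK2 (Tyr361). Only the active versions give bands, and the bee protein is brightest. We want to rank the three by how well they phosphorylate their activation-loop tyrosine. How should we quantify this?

Hold the ranking until you know what the antibody sees. Your dead partners lack all autophosphorylation, so they cannot distinguish the loop from other tyrosines. With the mammalian relative DYRK1A made in bacteria, this antibody still binds after the loop tyrosine is replaced. The bee protein could therefore be brightest because it offers additional sites. The DYRK1A evidence is only qualitative, and your proteins need their own check.

1. Change the loop tyrosine to phenylalanine in each of the three proteins. This matters most, and a pass for one does not cover the others.

2. Express each wild type, dead partner and loop mutant under identical conditions, and run each trio on one gel.

3. Probe matched blots with your current antibody, any alternative candidates, a general phosphotyrosine antibody and an antibody to a shared tag. Judge candidates by these lanes, whatever their catalog descriptions say.

4. Using unsaturated images and matched loads, calculate (phospho-signal minus dead-lane phospho-signal) divided by total recombinant protein signal. Leave out any ratio whose denominator is close to background.

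5. Where a loop mutant keeps its band, regard that antibody as not site-specific for that protein. Do not take wild type minus mutant as loop occupancy, since the mutation may change phosphorylation at the remaining sites.

6. Where a loop mutant loses its band, inspect the general phosphotyrosine blot. Clear signal there supports specificity. No signal means the mutant may simply be inactive, leaving the question open.

7. Resolve open cases by tandem mass spectrometry. Mapping will identify the residue, although ranking occupancy requires a quantitative measurement.

Meanwhile, you can report that all three proteins fold into active kinases and autophosphorylate on tyrosine, provided loading was equal. Give the antibody's name, explain that the blots leave the position undetermined, and keep citations of mapping work distinct from your own findings.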